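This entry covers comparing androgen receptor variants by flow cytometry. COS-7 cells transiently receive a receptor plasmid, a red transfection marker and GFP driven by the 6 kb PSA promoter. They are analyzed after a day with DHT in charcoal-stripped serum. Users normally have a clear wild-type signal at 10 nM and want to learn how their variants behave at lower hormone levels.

The usual shortcut is to assume a subnanomolar EC50 from DHT's tight binding, but this can overpredict low-dose induction tenfold or more. The promoter can make the response much steeper and shift it to higher doses, whatever the detector.

1. Predict from the same promoter and cells, because this matters most. Provisionally expect PSA to show no induction at 0.1 nM and twofold at most at 1 nM.

2. Pilot PSA and a tandem-element reporter from 0.1 to 100 nM. Results are inconsistent between laboratories, so verify the difference here. Favor the tandem reporter for low-androgen work, since it can respond well at 1 nM. Compare vehicle signals too, because high background shrinks fold induction.

3. Include 2, 3 and 5 nM to resolve the PSA rise, and 30 and 100 nM to seek its plateau. Fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), with c as concentration and n free. A slope of one cannot explain baseline-subtracted signal growing more than tenfold over a tenfold dose step.

4. Run a 10 nM control and the sensitive reporter alongside low doses. If both respond, flat PSA readings probably reflect the promoter.

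5. Normalize to receptor protein and express signals relative to vehicle-treated wild type, which preserves basal differences. Calculate 100 × (variant / wild type − 1) in vehicle and at every responsive dose, since a low-dose loss can become a high-dose gain.

6. Confirm important variants on the natural promoter. Profiles usually agree, but an effect can occasionally reverse between reporters.

These dose guides come from limited luciferase work and establish no exact EC50. Recalibrate for GFP and whenever cells, serum, ligand or receptor levels change. Do not assume that endogenous genes share the threshold.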